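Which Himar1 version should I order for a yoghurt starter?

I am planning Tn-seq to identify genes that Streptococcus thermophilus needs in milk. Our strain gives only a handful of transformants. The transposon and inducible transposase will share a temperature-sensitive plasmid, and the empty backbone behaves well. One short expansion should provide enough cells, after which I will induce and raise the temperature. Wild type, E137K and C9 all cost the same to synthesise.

Best answer: Any loss caused by transposase leaking before induction multiplies across generations, so the right enzyme depends on how long your host must carry it. With fractional loss p over g generations, relative yield is (1 − p)^g.

Your expansion is brief and your plasmid is temperature-sensitive, so try C9 first. Starting with a weaker enzyme or adding a riboswitch could sacrifice insertions for no benefit.

However, getting colonies does not prove stability. Host tolerance varies for unknown reasons, and I cannot vouch for your strain. Grow transformants with selection at the permissive temperature, next to the empty backbone, for at least your intended expansion time.

If they hold up, proceed. Sequence induced and uninduced cultures, count distinct chromosomal junctions, and combine separate inductions until that count levels off with sufficient reads.

If they fail or fade while transposon-only and transposase-only controls thrive, move to E137K with both promoter and riboswitch regulation, then repeat the growth check. Recheck C9 too if you later lengthen the protocol.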